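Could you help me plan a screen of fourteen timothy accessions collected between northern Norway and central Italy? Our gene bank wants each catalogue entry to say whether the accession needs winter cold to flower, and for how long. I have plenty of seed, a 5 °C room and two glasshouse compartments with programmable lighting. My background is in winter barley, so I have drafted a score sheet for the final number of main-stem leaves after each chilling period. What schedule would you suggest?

Change the score sheet first, so that it records heading and tiller type. Unlike barley, timothy often keeps nearly the same leaf number even when cold greatly hastens heading or is necessary for it. Flat counts would only justify the entry "undetermined".

1. Give vegetative plants 0, 2, 10, 12 or 15 weeks in your cold room under short days. Start the longest treatment first so that everything comes out together, and add known northern and southern checks.

2. Grow them on at 15–20 °C with 16-hour days. This choice matters greatly. Twelve hours can prevent flowering even after chilling, while 20 hours can let an otherwise cold-requiring northern type head unchilled. Use your second compartment at 20 hours only as an extra test of whether long days replace cold.

3. For about 100 days, log heading dates and the proportion heading. List the plants that never head.

4. Sort tillers into vegetative, elongating and generative. An elongating tiller has a true stem with nodes you can feel, but its apex is still vegetative. Expect these in unchilled Norwegian material, and dissect any you doubt.

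5. Calculate 100 × generative tillers / total tillers separately for main and side tillers. Main tillers saturate earlier and can understate the whole plant's need.

6. Enter an accession as cold-requiring if only chilled plants head, facultative if cold advances or increases heading, and unresponsive if unchilled plants head just as quickly and completely. Put the photoperiod in every entry. The saturating duration is the one beyond which heading date and generative percentages stop improving. If nothing heads, retest with longer days.

These settings rest on limited greenhouse evidence, and heading can vary considerably between runs. Confirm that your checks separate and repeat the screen before publishing the catalogue. Collection latitude is only a rough guide.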